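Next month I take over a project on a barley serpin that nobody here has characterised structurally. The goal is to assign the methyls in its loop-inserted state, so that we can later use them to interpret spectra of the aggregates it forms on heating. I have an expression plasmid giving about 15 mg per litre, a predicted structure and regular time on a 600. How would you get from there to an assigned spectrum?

I'd assign the loop-cleaved monomer using methyl NOEs and targeted mutants. First, screen proteases on unlabelled protein, choosing from the loop sequence and starting near 1:100 by weight. Confirm a single cut, ideally at P1-P1′, by intact mass, and insertion by a large rise in melting temperature. A protease cutting there may become trapped, so you may need near-equimolar enzyme and ion exchange to remove the complex. If nothing cuts cleanly, engineer a site there. Your prediction probably shows the native state, so remodel it on a cleaved serpin.

Next, test the yield in deuterated M9 and make ILV methyl-labelled protein, adding about 60 mg/L ketobutyrate and 100 mg/L ketoisovalerate an hour before induction. Aim for 0.3 to 0.5 mM cleaved protein in D2O at 40 to 45 °C. Record an HMQC and a non-uniformly sampled 3D or 4D methyl NOESY with about 200 ms mixing, allowing up to a week. A leucine-suppressed sample will distinguish Leu from Val.

Match the NOE network to your model with MAGIC or MethylFLYA, anchoring and checking it with 10 to 20 conservative mutants, such as Ile to Val. If large ambiguities remain, add TROSY backbone and methyl out-and-back experiments on uniformly carbon-labelled, deuterated protein, ideally at higher field.

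Record a heated aggregate spectrum early, under identical conditions, to check that it resembles the cleaved state before you invest months. Transfer assignments near the cut cautiously, because the new termini shift their neighbours. A higher-yielding cut a few residues before P1 is fine for assignment, but the shorter inserted strand may cause shifts around the base of sheet A that look aggregate-specific. In that case, compare the aggregates against a small batch cut at P1-P1′.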